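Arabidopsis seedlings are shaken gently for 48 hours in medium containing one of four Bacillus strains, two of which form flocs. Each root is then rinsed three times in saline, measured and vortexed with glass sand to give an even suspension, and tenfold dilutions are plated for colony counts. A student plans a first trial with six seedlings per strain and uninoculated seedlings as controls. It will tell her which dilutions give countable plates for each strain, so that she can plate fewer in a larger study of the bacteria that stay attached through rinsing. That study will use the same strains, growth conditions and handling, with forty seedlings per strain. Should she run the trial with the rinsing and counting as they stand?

The trial has a narrow job, which is to predict the dilutions that will give countable plates in the larger study. Its weaknesses matter to the extent that they would spoil that prediction or force a later change of method.

The flocs are the first concern. Aggregates could lodge on a root and survive rinsing without each cell adhering to its surface. However, the stated quantity is the bacteria that stay attached through rinsing, and retained aggregates belong to that population. Harsher washing would change what is being measured. Carryover of free cells is also limited: if each rinse leaves even a few percent of the previous liquid, three rinses reduce it by a factor of tens of thousands.

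Flocs could also upset plating, because large clumps distribute erratically and each yields only one colony. Here the roots are vortexed with glass sand to an even suspension, which addresses erratic sampling. Small clusters or chains may persist, so the results are colony-forming units and not exact cell numbers. But colony-forming units are precisely what determine whether a plate is countable, and the same treatment will apply in both experiments. That reasoning also covers any cells killed by abrasion or left on root fragments. Spores need no separate treatment either, since she is not trying to distinguish them from vegetative cells.

Six seedlings per strain will not capture every extreme among forty, especially if floc retention is patchy. Yet she only needs to place each strain on a tenfold scale and see its approximate spread. Six should do that, and a strain that varies widely will simply need a wider span of dilutions, which is itself a useful answer. Root length is recorded, so size differences can be recognised, and the uninoculated seedlings will reveal background organisms that might inflate the counts.

Finally, a pilot can mislead when the main experiment uses different conditions, but the strains, growth and handling here are the same. Altering the rinsing or dispersal for the trial alone would make it a worse guide.

None of these concerns undermines its purpose. She should run the trial with the rinsing and counting as they stand.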